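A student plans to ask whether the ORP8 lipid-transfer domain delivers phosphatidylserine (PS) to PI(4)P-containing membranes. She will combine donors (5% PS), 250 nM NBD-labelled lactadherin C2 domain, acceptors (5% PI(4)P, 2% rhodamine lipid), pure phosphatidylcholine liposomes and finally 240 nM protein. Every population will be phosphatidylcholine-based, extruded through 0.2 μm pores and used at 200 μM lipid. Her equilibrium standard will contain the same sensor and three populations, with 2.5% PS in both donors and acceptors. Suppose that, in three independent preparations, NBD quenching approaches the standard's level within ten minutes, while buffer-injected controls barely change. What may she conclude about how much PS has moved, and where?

Let's draw three liposomes and ask where the sensor goes dark. It follows exposed PS, and is quenched only on the rhodamine acceptors. We are therefore measuring the share of sensor on acceptors, with donors and plain liposomes both counting as bright.

Could the plain liposomes distort that through scattering or nonspecific binding? They would have to act differently in the sample and the standard, yet both contain the same amount at the same size. Lactadherin C2 also binds pure phosphatidylcholine poorly, so we can dismiss this.

Could we get the quenching without delivery? The donors hold 10 μM PS, about 5 μM of it accessible. Protein at 240 nM could sequester only about 5% of that, and an isolated transfer domain is unlikely to cause wholesale fusion. Without delivery we would expect a nearly flat trace, like the buffer control.

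Now let's allow PS into the plain liposomes. If it spread equally over all three populations, acceptors would hold a third, giving roughly two thirds of the standard's quenching. Reaching the standard requires about half. If the sensor disproportionately favours PS-rich membranes, spreading the remainder could lower that requirement, to roughly 40% for a squared dependence, but equal sharing would still fall short. What we cannot see is how that remainder divides between the two bright populations.

She may conclude that ORP8 delivered roughly half the accessible PS, about 2.5 μM or ten molecules per protein, to the PI(4)P-containing acceptors within ten minutes. That is a quarter of the total PS, because the inner leaflet stays out of reach. She should not claim that the plain liposomes received none, or that all the rest remains in donors. To measure that, we would repeat the experiment with the rhodamine moved to the plain liposomes.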